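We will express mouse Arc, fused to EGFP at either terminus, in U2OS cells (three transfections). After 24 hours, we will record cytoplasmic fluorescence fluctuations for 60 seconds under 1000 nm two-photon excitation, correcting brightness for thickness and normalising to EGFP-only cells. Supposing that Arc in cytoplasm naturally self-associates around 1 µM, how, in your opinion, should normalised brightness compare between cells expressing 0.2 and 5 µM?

Brightness reports how many EGFPs move together, weighted towards larger species. With a 1 µM dissociation constant for dimerisation, about 23% of Arc subunits would be paired at 0.2 µM and 73% at 5 µM, giving normalised brightnesses of roughly 1.2 and 1.7. Higher oligomers would widen that gap, while immature EGFP would narrow it somewhat.

The 27 kDa tag could hinder contacts on a 45 kDa protein. To flatten the comparison, however, it would have to weaken association by well over tenfold, since even a 10 µM constant gives about 1.04 versus 1.4. Such interference at both termini seems unlikely for small oligomers, although a tightly packed capsid could be more sensitive.

The recording also has to sample enough molecules without exhausting them. An observation volume of roughly 0.2 fL holds about 25 subunits at the low concentration and 600 at the high one. Transits take milliseconds to tens of milliseconds, so 60 seconds covers thousands of turnovers. Bleaching is confined to the focus and draws on a pool of at least 100,000 or so molecules, so depletion should be small at modest power.

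Detector dead time matters more at the top of your range. At roughly 0.5 million counts per second, a 50 ns dead time loses only 2.5% of photons, but it suppresses the variance enough to remove a monomer unit or more of apparent brightness with 50 µs bins. The usual dead-time correction handles this, and constant EGFP-only brightness across the same intensity range will confirm that it has.

I would expect clearly higher brightness at 5 µM with either fusion: roughly 1.1–1.3 at 0.2 µM, rising to about 1.6–1.7 if Arc stops at dimers, or to 2–4 or more if it forms larger mobile oligomers.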